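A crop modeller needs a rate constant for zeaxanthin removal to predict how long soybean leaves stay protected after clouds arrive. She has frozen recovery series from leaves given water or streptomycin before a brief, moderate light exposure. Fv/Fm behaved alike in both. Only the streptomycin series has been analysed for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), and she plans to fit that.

Z has two de-epoxidised rings, A one and V none, so the de-epoxidised percentage is D = 100 × (Z + 0.5A)/(V + A + Z). In dim light, epoxidation dominates, giving approximately D(t) = baseline + rise × exp(−kt).

Thus k reflects epoxidase activity, which Fv/Fm does not measure. Streptomycin can lower that activity despite the enzyme's nuclear encoding, possibly through blocked photosystem II repair. A treated k would then overpredict how long protection lasts.

She should fit the water series for her model. Evidence is sparse, so fitting both separately checks the effect in soybean.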